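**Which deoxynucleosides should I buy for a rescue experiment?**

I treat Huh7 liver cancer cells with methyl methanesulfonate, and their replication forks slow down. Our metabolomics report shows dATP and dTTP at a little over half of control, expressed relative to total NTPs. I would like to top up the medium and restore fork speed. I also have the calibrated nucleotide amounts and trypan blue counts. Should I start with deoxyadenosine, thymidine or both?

**Best answer:** First establish that anything needs replacing. This drug can double NTPs per cell, which would halve your ratios without any dNTP loss. Slowed forks can even leave surplus dNTPs if ribonucleotide reductase stays active.

Divide summed NTPs by intact cell number in each group. Keep your ratios only if those values agree. Otherwise, compare each dNTP per intact cell. Avoid total cell counts, because dead cells lose nucleotides and also mimic depletion.

Results differ between labs, so check all four dNTPs yourself. Order supplements only if a deficit remains.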